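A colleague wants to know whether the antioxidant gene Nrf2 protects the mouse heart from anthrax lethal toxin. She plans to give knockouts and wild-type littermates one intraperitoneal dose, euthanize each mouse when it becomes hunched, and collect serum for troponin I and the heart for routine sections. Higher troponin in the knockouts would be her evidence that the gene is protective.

Bleed both genotypes at the same fixed times, about 24 and 48 h after dosing, and at 6–8 h too if numbers permit.

In at least one mouse strain, troponin is high from about 6–10 h until 36 h, whereas illness seldom shows before 55–60 h. By then the value can be normal despite heart damage. If her knockouts sicken sooner, she could catch them during the rise and their littermates after it, and credit the gene with a difference created by timing. Routine sections are a poor safeguard, since wild-type hearts reportedly look normal even while markers are high.

Laboratories disagree about the fall after 36 h, so she should first follow troponin and clinical signs in a few mice of each genotype. Every time point needs vehicle controls bled the same way, preferably avoiding cardiac puncture, which can contaminate the sample. Terminal collections need separate groups.

I would approve the plan with 24 h as the main comparison, moved earlier for both genotypes if the pilot knockouts sicken before then.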